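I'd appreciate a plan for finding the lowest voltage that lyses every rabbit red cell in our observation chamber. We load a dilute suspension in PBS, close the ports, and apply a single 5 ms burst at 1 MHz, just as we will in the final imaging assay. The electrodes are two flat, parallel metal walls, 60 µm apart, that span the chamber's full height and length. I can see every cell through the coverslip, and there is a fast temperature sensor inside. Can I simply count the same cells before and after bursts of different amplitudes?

Your electrodes are parallel walls spanning the whole chamber, so the field between them is essentially uniform, and counting stationary cells is appropriate.

Such counts mislead when interdigitated electrodes lie flat on a channel floor. In saline near 1 MHz, negative dielectrophoresis then steers resting cells from the edges to the weak field above the electrode centres, and the threshold has to be measured under flow. That steering needs a field gradient. Your chamber offers no comparable shelter, and your final assay also uses still liquid, so go ahead.

1. Load a fresh suspension, dilute enough that cells lie apart. Close the ports and count the intact cells.
2. Leave one loading unpowered for the full observation period to check that handling alone causes no lysis.
3. On a new loading, apply one 5 ms burst. Measure the voltage across the electrodes, since a saline load can pull it below the generator's displayed value.
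4. Recount after a fixed delay that matches your assay, scoring cells that have lost their haemoglobin contrast as lysed. The lysed fraction is 1 − (intact after/intact before).
5. Bracket the threshold with coarse voltage changes, then narrow it in steps of about 1 V. Reload and let the chamber cool each time so that damage does not carry over.
6. Watch the peak temperature, because even brief bursts heat saline. Reject exposures approaching 50 °C, as red cells deform around there and rupture near 55 °C.
7. Take the lowest amplitude that leaves no intact cells, and confirm it on several independent loadings.

Report that voltage with the number of cells counted, the buffer, frequency, burst length and gap. Also give the peak field, E = Vpp/(2d), where d is 60 × 10⁻⁶ m. If you change the burst length, measure again.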